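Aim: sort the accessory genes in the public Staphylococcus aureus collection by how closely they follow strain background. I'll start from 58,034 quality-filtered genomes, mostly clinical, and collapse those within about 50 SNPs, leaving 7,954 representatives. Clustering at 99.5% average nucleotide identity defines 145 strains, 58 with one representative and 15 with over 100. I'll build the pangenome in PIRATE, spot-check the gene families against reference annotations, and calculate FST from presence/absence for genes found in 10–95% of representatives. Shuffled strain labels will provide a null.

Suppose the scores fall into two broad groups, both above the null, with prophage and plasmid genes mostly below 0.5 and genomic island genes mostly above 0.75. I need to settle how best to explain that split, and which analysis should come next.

The best working explanation is a difference in turnover. Genomic island genes are mostly inherited with the chromosome and stay with a lineage, whereas prophages and plasmids are gained and lost often enough to vary within it. The next analysis should count gains and losses on a core-genome phylogeny.

This fits the biology. Islands such as νSaα and νSaβ are relatively stable, while phages excise and reinfect, and plasmids transfer and segregate away. Both groups can exceed the null because even mobile elements are inherited for a time, and restriction barriers and phage host range limit their movement between lineages.

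Uneven sampling is unlikely to have produced the split. Near-identical isolates have been collapsed, and every gene is scored against the same strains. The 58 singletons say nothing about variation within strains, but make up under 1% of the representatives. The large strains carry most of the weight, so the tree analysis is best done on a balanced subset, perhaps 20 genomes per adequately sampled strain, with FST recalculated there.

I will build a recombination-masked tree, reconstruct each family's presence along it, and compare the number of changes between classes at matched overall frequency, treating linked genes as blocks. Faster turnover predicts many changes near the tips for low-scoring genes and a few on deep branches for high-scoring genes. FST alone cannot provide those counts, or say whether selection maintains the island genes.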